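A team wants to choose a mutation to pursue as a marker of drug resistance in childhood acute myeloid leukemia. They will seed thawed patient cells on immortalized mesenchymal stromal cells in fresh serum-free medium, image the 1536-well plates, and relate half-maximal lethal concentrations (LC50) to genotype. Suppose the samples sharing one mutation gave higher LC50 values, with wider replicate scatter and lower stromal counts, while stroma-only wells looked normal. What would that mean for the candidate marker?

Inspect the coculture images before linking any LC50 to genotype.

**1. What should the team look for, and why aren't the controls enough?**

They should look for holes and dense mixed clumps before dosing and at readout. Adding leukemia cells can detach a healthy stromal layer, while wells without them stay intact.

**2. If those layers had lifted strongly, would the result support the marker?**

No, because those potency estimates would be untrustworthy. Detached cocultures give lower stromal counts and more scattered replicates, probably because software struggles to separate clumped cells.

**3. How can the team get usable values?**

They should repeat those samples in conditioned medium alongside fresh. To make it, they rinse separate stromal dishes at 70% confluence with PBS, incubate them in AIM-V for three days, and centrifuge the collected medium. They suspend freshly thawed cells in it and add 5,000 cells in 2 µL to each well's 4 µL. This markedly reduces detachment without eliminating it, so they should inspect again and test the association using cocultures that held.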